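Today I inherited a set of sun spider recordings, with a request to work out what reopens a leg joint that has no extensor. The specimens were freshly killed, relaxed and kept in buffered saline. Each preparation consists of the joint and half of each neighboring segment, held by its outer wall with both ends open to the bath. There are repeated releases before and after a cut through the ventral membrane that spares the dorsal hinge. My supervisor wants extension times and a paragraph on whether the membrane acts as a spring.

My first thought is whether recoil can be read as elasticity here. I would doubt it in a complete detached leg, where a tight coxa can hold hemolymph in and let the bend itself build pressure. These pieces have no coxa and are open at both ends, so they have no closed compartment. I can go ahead with the standard before-and-after analysis.

First, I will check the frame rate and match every clip to its animal, joint, trial number and membrane condition.

Second, I will mark the hinge and a point along each segment to obtain the angle in every frame. I will compare releases that begin from similar bends.

Third, I will set one endpoint for each joint, say ninety percent of the way back to its resting angle before the cut. Extension time is the number of frames from release to that endpoint divided by the frame rate. If a joint never gets there, I will record incomplete extension, along with the final angle and how long it was watched.

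Fourth, I will compare each joint with itself before and after the membrane cut, and then summarize by animal. Repeated releases of one joint are not independent specimens.

Fifth, I will write the paragraph. Quick extension with the membrane intact supports elasticity. If the cut largely removes it, I will say that the membrane is implicated as the spring. If extension survives, some other elastic structure, perhaps the hinge, must be considered.

I will keep the conclusion qualitative, since times are not forces and a cut can harm nearby tissue. Anyone who later needs stiffness will have to measure torque across angles. The living animal may also use body pressure, but the question I was given concerns this joint's own recoil, and the existing recordings are suitable for answering it.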